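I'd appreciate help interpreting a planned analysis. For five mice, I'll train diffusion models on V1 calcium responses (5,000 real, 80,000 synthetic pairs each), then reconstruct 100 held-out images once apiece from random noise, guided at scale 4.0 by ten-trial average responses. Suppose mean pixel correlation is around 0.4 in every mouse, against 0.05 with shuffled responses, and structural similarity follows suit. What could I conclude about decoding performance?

Your starting noise is the ingredient most easily treated as inert, but it also helps choose whatever the neural responses leave unspecified. Another seed could noticeably change an individual reconstruction. For luck to explain your result, though, it would have to produce a gap of 0.35 across 100 images in all five mice. Even with a generous seed-related standard deviation of 0.2 per image, independent draws would move the mean by only roughly 0.02. The shuffled condition faces the same randomness, and with one reconstruction apiece you aren't selecting the best attempts.

The synthetic pairs and guidance also do more than help the model follow the responses. They bring in assumptions about images and neural coding, and guidance at 4.0 can exaggerate contrast and contours. Could plausible-looking pictures alone score 0.4? Your shuffled responses pass through the same machinery and reach only 0.05, so generic image structure explains little. Test data leaking into synthetic training would be different, but provided your holdout also covers the model generating those pairs, there is no reason to suspect it.

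Averaging ten trials suppresses variability from arousal, movement and measurement noise. If independent, that noise falls roughly threefold, so the decoder receives a considerably cleaner input than one viewing provides. This defines the performance you are measuring without invalidating it.

You could conclude that the pipeline recovers substantial, image-specific spatial structure from trial-averaged V1 responses to unseen images, consistently across five mice. Report a mean pixel correlation of about 0.4 against 0.05, supported by structural similarity, and state the averaging and guidance scale. That is partial reconstruction, probably dominated by coarse layout, and it doesn't establish accurate fine detail or equal performance on single trials. Extra seeds would help you interpret individual pictures, but the overall conclusion doesn't need them.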